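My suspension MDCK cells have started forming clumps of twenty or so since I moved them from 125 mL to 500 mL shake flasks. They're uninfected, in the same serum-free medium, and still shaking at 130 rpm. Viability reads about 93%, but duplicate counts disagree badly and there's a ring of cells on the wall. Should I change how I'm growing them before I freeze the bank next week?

Yes, I'd adjust it now, though this looks like a fixable mixing problem. Suspension MDCK cells clump readily, and 93% viability is reasonable. The same rpm mixes differently in a larger flask, and the ring is cells stranded at the liquid's edge, where they die and can shed sticky debris back in. The clumps explain your counts.

Check the fill first. I'd use 100 to 150 mL in a vented, unbaffled 500 mL flask, ideally the same type as your small ones. If cells settle in the center, mixing is too weak, so try 15 to 20 rpm faster. If you see foam or liquid climbing high up the wall, go that much slower or add volume. The right speed depends on the orbit, so check that too if you changed shakers. Run two or three conditions for two passages, beside a 125 mL flask at the old settings.

When you split, let the big clumps settle for a minute or two and move the upper suspension to a fresh flask without disturbing the ring. Seed at about 0.5 million cells per mL and passage every two to three days, since overgrowth also promotes clumping. If the small flask clumps too, suspect density or the medium lot. An anti-clumping supplement is a fallback, but it can interfere with later transfections, so I wouldn't introduce one just before banking.

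For reliable counts, sample straight after swirling, treat the sample with Accutase or TrypLE for 5 to 10 minutes at 37°C, and pipette gently. Duplicates should agree within about 10%. Recheck viability then, because clumps can hide dead cells.

Freeze in mid-log growth, ideally at 95% viability or better, at about 10 million cells per vial in 7.5 to 10% DMSO, cooling at 1°C per minute. If the large flasks haven't improved by next week, just pool several 125 mL flasks. Keep a culture going until a test vial has recovered well.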